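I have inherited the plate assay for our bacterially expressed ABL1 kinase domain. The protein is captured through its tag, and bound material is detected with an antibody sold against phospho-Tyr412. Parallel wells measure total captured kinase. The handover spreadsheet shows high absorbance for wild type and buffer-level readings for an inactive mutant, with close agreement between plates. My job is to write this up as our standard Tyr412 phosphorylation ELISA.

What would make a well turn yellow? Any phosphotyrosine on the captured kinase could, if the antibody binds it. The inactive mutant removes all autophosphorylation at once, so the spreadsheet supports tyrosine autophosphorylation without telling me where. Agreement between plates only shows precision, and catalog citations cannot establish specificity on our material.

The missing sample is an active kinase lacking just this tyrosine. I will make Y412F and grow it alongside the other two constructs. Each gets three sets of wells, for the Tyr412 antibody, general phosphotyrosine and total kinase. Within the linear range, I will subtract the inactive mutant's phospho-reading and divide by total kinase, skipping samples with capture near background.

If Y412F goes blank with the site antibody but keeps general phosphotyrosine, the assay earns its name. If it goes blank with both, I may only have made another inactive kinase, and I will need tandem mass spectrometry. If it still reacts with the site antibody, I must change antibodies or call this a tyrosine autophosphorylation ELISA. I cannot use Y412F as a blank to recover occupancy, since the substitution may alter phosphorylation elsewhere.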